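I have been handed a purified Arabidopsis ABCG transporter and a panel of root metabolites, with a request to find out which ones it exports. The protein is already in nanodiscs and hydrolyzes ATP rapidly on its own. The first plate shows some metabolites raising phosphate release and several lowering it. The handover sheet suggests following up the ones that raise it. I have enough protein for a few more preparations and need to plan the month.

Above all, I must keep the metabolites that lower the rate and test them for transport in proteoliposomes. Following only the stimulators could discard real cargo.

My working approximation is v = (1 − f) × v_empty + f × v_loaded, where f is the fraction cycling with metabolite bound. A decrease tells me only that the loaded cycle is slower than the empty one. If discs accelerate the empty cycle, a substrate can switch from raising activity to lowering it. Topotecan does this with human ABCG2, probably by slowing closure, while the smaller estrone-3-sulfate stimulates in both discs and liposomes. Having stimulators on my plate therefore says nothing against the other compounds.

I will work in this order.

1. I will run solvent and test compounds on one preparation, with a known stimulator and inhibitor if I can find them. I will start with 2 mM ATP, 10 mM MgCl₂ and 50 µM metabolite. The usual 37 °C may need lowering for a plant protein.
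2. I will titrate every compound that moves the rate either way, then confirm the direction in independently assembled discs.
3. I will repeat the assay in proteoliposomes, matching lipids and sterol as closely as possible, since these may matter as well as the scaffold.
4. I will tabulate absolute rates beside fold changes. A suppressed disc rate might still exceed a stimulated liposome rate.
5. I will measure each candidate's own accumulation in vesicles with and without ATP, including protein-free controls. Competition would not prove transport, and ATP consumption would not give me flux.

The evidence for reversal is narrow and comes from a human transporter, so my own comparison must show whether it applies here. I will not sort the panel by size, which is not a validated predictor. Only the uptake results will earn a compound the label of substrate.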